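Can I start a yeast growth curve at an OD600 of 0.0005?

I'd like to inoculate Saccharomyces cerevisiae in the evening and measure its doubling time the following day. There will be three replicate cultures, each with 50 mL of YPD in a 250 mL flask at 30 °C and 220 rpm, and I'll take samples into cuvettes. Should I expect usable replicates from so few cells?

Yes, that is a normal way to time an overnight culture. The warning about low yeast inocula belongs to unshaken 96-well plates, where sparse cells in YPD form microcolonies on the bottom and replicate OD curves come out different. There you would use about 0.01 in 200 µL. At 220 rpm, your cells stay suspended and each cuvette receives a sample of a mixed culture, so the warning doesn't apply.

Use a log-phase starter. If it reads 0.5, add 50 µL to each 50 mL flask. Assuming a doubling time near 90 minutes, twelve hours gives eight doublings and an OD of roughly 0.13, which is a convenient place to begin.

Sample every 30 to 45 minutes, read promptly against a YPD blank, and dilute any sample beyond your spectrophotometer's linear range. Plot the natural logarithm of the dilution-corrected OD against time, and divide 0.693 by the slope of the straight portion to get the doubling time. Inoculate at 0.0005 as you planned.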